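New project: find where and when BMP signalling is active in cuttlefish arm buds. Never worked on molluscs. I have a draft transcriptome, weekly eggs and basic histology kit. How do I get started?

I'd start with phospho-SMAD1/5 immunostaining across a stage series, since nuclear signal shows where cells are responding. The phosphorylated tail is highly conserved, so a rabbit monoclonal against mammalian pSMAD1/5/9 is a good bet. Check that region in your transcriptome before ordering.

- Stage embryos using a published series (Lemaire for Sepia officinalis), collecting about ten per stage from before bud appearance to sucker formation.
- Remove the capsule and chorion in seawater, and fix in 4% paraformaldehyde in filtered seawater overnight at 4°C. Trim off the yolk, which sections badly.
- Cut 7 µm paraffin sections, both along and across the arms, and retrieve in pH 6 citrate at 95°C for 15 minutes.
- Block in 5% serum, try primary at 1:100 and 1:300 overnight at 4°C, and detect with fluorescence or DAB.
- Include a no-primary slide and chick or mouse limb bud, if available. Test specificity by treating dechorionated siblings with 1 to 10 µM LDN193189 for about six hours, which should reduce nuclear staining.

If signal is weak, try cryosections or tyramide amplification. Whole mounts are handy for comparing all the arms at early stages.

Should the antibody fail, use HCR for candidate targets such as Smad6, checking that they fall with inhibitor in the arm buds themselves. Try two or three, since a target that stains well elsewhere may miss activity there. Read Tarazona and colleagues (2019, eLife) on cuttlefish limb development first, as it covers BMP expression and inhibition.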